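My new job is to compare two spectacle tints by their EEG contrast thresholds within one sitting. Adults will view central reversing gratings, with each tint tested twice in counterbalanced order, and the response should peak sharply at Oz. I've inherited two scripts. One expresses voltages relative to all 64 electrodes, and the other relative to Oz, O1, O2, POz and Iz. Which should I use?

Fatigue is what most people would ask about, but counterbalancing keeps it from favouring either tint.

The real choice is between a baseline that preserves the signal and one that overlaps it. Preserving it feels safer, yet a detection limit depends on a ratio. When signal falls off with distance faster than noise does, subtracting the immediate surroundings can improve that ratio.

The first script will give me more microvolts at Oz, along with most of the posterior background and some distant muscle activity. The extra scatter could bury a modest difference, and I'd wrongly call the tints equivalent.

The five-electrode reference can cancel enough shared noise to give higher z-scores and steadier within-session contrast thresholds. Having Oz in its own reference is harmless: it becomes 0.8 times the difference between Oz and its four neighbours' mean, an approximate Laplacian, and the 0.8 drops out of z.

I'll use the second script, after repairing bad channels and confirming the sharp peak on an average-referenced map. The five waveforms will sum to zero, so I mustn't average them. For each person and tint, I'll take the single electrode with the best mean z across the higher-contrast half of the sweep.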